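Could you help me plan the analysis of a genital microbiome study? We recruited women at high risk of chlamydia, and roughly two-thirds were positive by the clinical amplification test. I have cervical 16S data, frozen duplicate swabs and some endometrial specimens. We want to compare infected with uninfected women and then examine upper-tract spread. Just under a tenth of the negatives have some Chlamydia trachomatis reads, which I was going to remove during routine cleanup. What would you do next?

That cleanup would probably give you a control group containing infected women, with the evidence erased. Your diagnostic needs far fewer organisms than sequencing does, but they still have to reach its tube. Low burden or differences between swabs and sites may prevent that. Here is my plan.

1. Work out what misses alone would produce. For prevalence p, clinical sensitivity Se and specificity Sp, the infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. At your prevalence, with Sp near 1, sensitivities of 98%, 95% and 90% give about 4%, 9% and 17%. Your fraction sits comfortably in that range.

2. Leave the groups open until you have searched all the unfiltered libraries for chlamydial variants. Make sure the reference can identify them, particularly if it was built for vaginal bacteria.

3. Thaw the duplicates from every negative woman with reads, plus any endometrial specimens. Extract them separately and run pathogen-specific qPCR in replicate. Spend your effort here, because retesting the old extract could simply detect the same contaminant again.

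4. Run blanks and women negative by both methods alongside them. Most of your discordant cases should confirm, but that forecast rests on little evidence. Distrust the confirmation if the comparison women are positive similarly often. Suspect contamination if sequencing blanks carry comparable reads or the reads follow high-burden neighbors.

5. Relabel confirmed women as infected, and report a sensitivity analysis using the clinic's labels. Note that you have detected DNA without demonstrating viability.

6. Decide endometrial status independently. Where it remains unknown, omit the woman from the spread analysis only.

7. Leave every clinical positive as positive. Sequencing may miss a third or more of chlamydial infections.

8. Calculate the Spearman correlation between read abundance and qPCR burden in infected women. A moderate positive relationship is all you should expect.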